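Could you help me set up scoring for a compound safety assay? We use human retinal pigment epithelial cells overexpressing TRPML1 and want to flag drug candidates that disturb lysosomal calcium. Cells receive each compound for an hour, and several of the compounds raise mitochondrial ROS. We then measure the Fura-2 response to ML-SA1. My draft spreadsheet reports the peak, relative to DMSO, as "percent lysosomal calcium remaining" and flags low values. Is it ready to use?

That score could pass the very compounds you want to catch. Sustained ROS raise TRPML1 open probability, so lysosomes can lose calcium throughout the incubation and still release the remainder faster when ML-SA1 arrives. Your sheet would report more than 100% for a partly drained store. Overexpression does not prevent this.

Add matched wells that receive GPN, which releases calcium without needing TRPML1. Run both probes in calcium-free solution with 1 mM EGTA, and keep ML-SA1 below saturation. For each probe, divide the baseline-subtracted compound peak by the DMSO peak.

Use the GPN ratio as your rough content score, then classify compounds by the pair. Low GPN with high ML-SA1 suggests a sensitized, continuously leaking channel. Two low ratios suggest depletion, possibly hiding sensitization. Low ML-SA1 alone points to inhibited or fewer channels.

GPN can also mobilize ER calcium, and the leak is only inferred, so follow up important hits with whole-endolysosome recordings. Look for raised basal current that 5 mM N-acetylcysteine largely prevents.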